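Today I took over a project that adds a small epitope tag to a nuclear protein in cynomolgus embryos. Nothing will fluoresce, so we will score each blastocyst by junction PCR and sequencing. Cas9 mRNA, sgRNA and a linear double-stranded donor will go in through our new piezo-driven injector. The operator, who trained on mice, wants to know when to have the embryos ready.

Her usual choice would be two cells, but that mouse advantage seems absent in cynomolgus embryos. Expecting genome activation to help is misleading too, since four cells tends to be poorer still. Our injector and readout give me no reason to expect otherwise. I will request zygotes with two visible pronuclei. To curb competing end joining, I will add CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each). Support for this timing is limited, so I will reconsider if later injections outperform zygotes from the same collection.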